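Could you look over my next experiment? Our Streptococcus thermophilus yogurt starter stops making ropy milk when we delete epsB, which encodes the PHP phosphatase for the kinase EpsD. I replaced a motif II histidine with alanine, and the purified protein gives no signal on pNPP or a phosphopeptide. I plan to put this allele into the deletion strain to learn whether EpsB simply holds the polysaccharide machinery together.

Test the mutant on phosphorylated EpsD first, alongside an alanine substitution of the motif III catalytic arginine. Histidine mutants can fail on both your substrates yet still dephosphorylate the kinase, so restored ropiness could reflect catalysis. Evidence for this is limited, so check directly.

After a two-hour incubation, immunoblot and divide each phosphotyrosine-to-total-EpsD ratio by the no-enzyme ratio. Complement with a mutant that stays near one while wild type removes the signal, preferably the arginine mutant. Rescue supports scaffolding only if that validated mutant also leaves EpsD hyperphosphorylated in cells.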